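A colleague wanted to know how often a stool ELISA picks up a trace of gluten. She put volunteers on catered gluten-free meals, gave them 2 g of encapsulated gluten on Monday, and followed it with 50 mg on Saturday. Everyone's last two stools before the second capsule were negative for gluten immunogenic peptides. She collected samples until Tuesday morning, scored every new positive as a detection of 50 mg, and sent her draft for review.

The draft's detection rate may be too high, because it credits the small capsule with peptides that could have come from the large one. Excretion after gram doses is intermittent and can resume after several negative days, a week or more after ingestion. Two negative stools therefore do not establish washout. Concentration will rarely help, since late and fresh positives look alike.

She should time each positive from both capsules, using provisional windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Her Sunday to Tuesday samples fall six to eight days after the large dose, inside both windows. Each positive should read "indeterminate, possible carryover". She should report the rate with these cases counted as detected and then as undetected, and state that the design cannot isolate the later dose because everyone's windows overlap.

For a repeat, she should start with a gluten-free fortnight and negative stools, give 50 mg first, and give 2 g about four days later. The fortnight is a cautious choice that has not been validated.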